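A microbiologist would naturally assume that if bacteria still swim away from acid after losing a receptor, that receptor isn't involved. Yet two receptors can cover for each other, and only the double deletion stops the escape.

A yeast geneticist can be fooled too. Blocking mitochondrial division ought to let more protein aggregates pass into buds, but the mitochondria then form nets that hold aggregates back. In both fields, another route delivers the normal result.

Keep that in mind for this plan.

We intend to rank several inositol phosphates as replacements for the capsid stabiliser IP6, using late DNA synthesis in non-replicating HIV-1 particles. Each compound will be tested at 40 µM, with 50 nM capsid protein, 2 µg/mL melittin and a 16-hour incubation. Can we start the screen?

Each candidate gets credit for an outcome that might survive without it, and a hidden backup makes poor substitutes look good. Replacing IP6 resembles deleting the first receptor. The second receptor, or the net, is possibly membrane left around the core. Even an inert compound could appear to work.

So we should wait. At this input, melittin below about 2.5 µg/mL can support late synthesis with no IP6 added. Begin near 10 µg/mL, and titrate from 1 to 20 with and without 40 µM IP6. Choose a dose where the fold stimulation is high and no longer rising, and the IP6 reaction remains vigorous. Then screen at that dose, with a no-compound control on every plate.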